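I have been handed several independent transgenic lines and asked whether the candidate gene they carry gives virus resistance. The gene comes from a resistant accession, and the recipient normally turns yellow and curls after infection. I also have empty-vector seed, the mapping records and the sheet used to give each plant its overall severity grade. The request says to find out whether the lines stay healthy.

A quick verdict from that sheet could make me reject a working gene. A plant might stay green and carry a tenth of the virus, yet get a bad grade because it still curls. If the mapping homozygotes were sicker than the donor, I should already expect incomplete protection.

So I will give yellowing and curling their own columns, each from 1 for absent to 5 for severe throughout, and never merge them. I will score about ten plants per line, blind and against their own mocks, around days 10, 14 and 28, since differences can fade.

My benchmark is the empty-vector plants. Each symptom gets a Mann–Whitney test, corrected for multiple comparisons. I also need qPCR on young leaves, with control load divided by line load.

I will call it resistance if independent lines repeatedly show less virus and at least one reduced symptom. Milder symptoms with unchanged load would suggest tolerance. Evidence for this symptom split is narrow, so I must see which symptom responds here and name it before the repeat.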